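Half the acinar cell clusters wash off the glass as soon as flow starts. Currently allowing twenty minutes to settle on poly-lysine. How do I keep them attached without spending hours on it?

My best bet is protein in the settling medium. BSA or serum coats poly-lysine and competes with the cells, and most acinar isolation buffers contain plenty. Wash the clusters twice in BSA-free saline, letting them sediment or spinning at about 50 g for a minute, then plate a 50 to 100 µl drop in the centre of the glass. Twenty minutes should be enough. Keep the stock suspension in BSA and wash only what you need for each coverslip. Letting them settle in the assembled chamber on the stage also avoids losses during mounting.

The next suspect is the surge when flow starts. Prime the lines, clear any bubbles and ramp up over a minute to about 0.5 to 1 ml per minute, with the inlet aimed at the chamber wall. Keep the fluid level steady, since a passing meniscus strips cells off very effectively. Watch one start under the microscope: losses confined to the inlet or the first jolt point to flow, while clusters that wobble everywhere when you nudge the stage never stuck. If only the big ones leave, triturate gently a little more or let the largest sediment out, aiming for roughly five to fifteen cells per cluster.

If adhesion is still poor, look at the coating. Use ethanol-washed glass, apply 0.01% high molecular weight poly-lysine for 20 minutes, rinse well with water and dry. You can prepare a week's worth at once. Failing that, I'd switch to Cell-Tak at about 3.5 µg per square centimetre, neutralised with bicarbonate for 20 minutes and then rinsed. It costs more but usually holds acini well with the same settling time.

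For the next prep, try your usual method alongside a BSA-free coverslip, starting both gently and counting clusters in one field before and after. If you need a recording that day regardless, a piece of fine nylon mesh under a slice anchor will trap enough clusters to work with.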